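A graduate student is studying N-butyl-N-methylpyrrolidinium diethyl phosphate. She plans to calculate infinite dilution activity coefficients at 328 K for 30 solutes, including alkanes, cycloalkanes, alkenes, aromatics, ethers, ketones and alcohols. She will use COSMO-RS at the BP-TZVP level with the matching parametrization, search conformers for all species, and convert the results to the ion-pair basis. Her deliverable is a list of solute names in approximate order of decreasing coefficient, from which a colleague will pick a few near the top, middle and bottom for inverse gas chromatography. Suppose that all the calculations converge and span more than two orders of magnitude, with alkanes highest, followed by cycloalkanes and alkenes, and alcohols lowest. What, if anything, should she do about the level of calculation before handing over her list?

The colleague needs a few solutes from each of three broad regions of a list, and will then measure their coefficients. The calculation therefore has to get the coarse order right. A method can do that even when its absolute values are well off, so each possible error should be judged by whether it could move a solute from one region to another.

Consider first the treatment of the ionic liquid. Counting the ions as separate species or as one pair changes the mole fraction scale, and confusing the two gives an error of a factor of two. She has made the conversion, and in any case a factor common to all solutes cannot change their order. A mismatch between the quantum chemistry and the fitted parameters could distort the results less evenly, but she has used the matching parametrization. An unrepresentative geometry could misstate how much polar surface a flexible molecule exposes, but her conformer search addresses that.

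A more substantial concern is hydrogen bonding. Diethyl phosphate is a strong acceptor, and COSMO-RS describes its interaction with donors only approximately, so the alcohol values may be noticeably wrong. However, they would have to be wrong by a great deal to leave the lower part of the list. The predicted order also makes physical sense. Alkanes gain little in return for disrupting the attractions between ions, cycloalkanes and alkenes are accommodated somewhat better, and alcohols are stabilized by donating a hydrogen bond to the anion.

A larger basis set with a finer cavity and its own parametrization might shift the numbers and exchange some neighbors, perhaps among the ethers, ketones and aromatics. Across a range of more than a hundredfold, such exchanges would hardly affect the colleague's selection. If a chosen solute proves to lie a few places from its predicted position, it still provides a useful measurement.

We can be confident in the broad grouping, though less so in the order of close neighbors, and an approximate order is all she has promised. She should keep BP-TZVP and hand over the list as it stands.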